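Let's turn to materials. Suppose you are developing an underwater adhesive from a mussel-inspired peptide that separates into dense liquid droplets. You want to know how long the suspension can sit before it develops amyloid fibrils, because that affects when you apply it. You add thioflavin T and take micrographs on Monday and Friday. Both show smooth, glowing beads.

Would you label it fibril-free through Friday? You have no grounds to yet. This dye shines when its rotation is hindered, and a thick liquid can probably do that unaided. Droplets may then look just the same while the suspension grows fibrils. We have little evidence on how general that is, so check your own material.

Put the whole suspension in a sealed plate with 20 µM dye, hold temperature and agitation steady, and measure every quarter hour from mixing, exciting at 440 nanometres and collecting at 485. Subtract the dye blank. If the trace climbs well beyond control drift, let it level off. Call the fresh signal zero and the plateau one, and find where it crosses one half. Repeat with separate batches. That half-time is your clock, though fibrils start forming before it.

Then take fresh and aged samples to the electron microscope. If negative staining reveals new, unbranched fibrils alongside that sustained rise, you call conversion, even if not one bead ever brightened.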